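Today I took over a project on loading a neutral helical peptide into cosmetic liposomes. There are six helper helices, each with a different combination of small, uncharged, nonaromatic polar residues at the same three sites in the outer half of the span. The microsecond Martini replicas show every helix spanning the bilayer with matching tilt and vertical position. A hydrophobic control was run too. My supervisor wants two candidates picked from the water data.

The standard move is to pick the wettest helices, which can misrank them if their polar residues lie at different depths. Residues near the midplane deplete lipid tails and ease crossing without admitting water. In that case I would prioritize the loss of tail beads within 2.0 nm of the helix laterally and 0.5 nm of the center.

Here the sites are shared and the helices sit alike, so depth is constant. Only residue type changes, and water is a reasonable guide to that.

I will average the water beads within 2.5 nm of each helix laterally and 2.0 nm of the membrane center, then subtract the control value. I will also inspect each leaflet, since the sites are off center. The two largest increases go forward, with any gaps smaller than replica error reported as ties.

Not every lab finds such proxies reliable, so I will confirm the picks with crossing free energies. My supervisor can have the selection from the water data, as requested.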